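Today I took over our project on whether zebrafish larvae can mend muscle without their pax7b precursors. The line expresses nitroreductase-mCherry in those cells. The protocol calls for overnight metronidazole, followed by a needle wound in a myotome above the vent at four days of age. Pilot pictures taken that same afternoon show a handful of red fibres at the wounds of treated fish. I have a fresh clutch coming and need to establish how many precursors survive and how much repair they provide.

It would be easy to credit those fibres to survivors, or to fusion before treatment, but they may never have fused with a labelled cell. Dying precursors release plenty of mCherry, and injured fibres seem to take it in. Counting them would make the ablation look weaker than it was. I will describe the pilot as probable uptake, with earlier labelling not ruled out, and claim neither survival nor regeneration from it.

1. I will set up treated and vehicle larvae, each with wounded and unwounded myotomes. The effect needs ablation and injury together, so neither control can be subtracted to correct it.

2. I will take 3D stacks of the same myotomes after treatment but before wounding, a few hours after wounding, and daily for three days, without changing settings.

3. I will sort every red fibre by its history. Red before the needle means pre-existing label. Red within hours, only at treated wounds, and then fading means probable uptake. Lasting label gained from about one to two days means candidate repair. My vehicle fish will set that window, since bigger wounds heal more slowly.

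4. I will count only the last class as repair and report the fibres left out. Even a few wrong inclusions matter when real ones are rare.

5. I will film doubtful cases at ten-minute intervals, looking for a mononucleate cell that merges with a fibre as its colour spreads through it.

6. I will measure survival separately, counting intact mononucleate precursors against vehicle fish. Fast-moving phagocytes full of red debris will be excluded and reported. I also need an independent reporter, because cells that the transgene misses survive unlabelled.

Good ablation should leave far fewer newly labelled fibres at two days, even if small wounds appear to heal normally. Uptake has not been shown directly, so I will keep calling it probable, and I will seek another explanation for label that persists or appears in uninjured fibres.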